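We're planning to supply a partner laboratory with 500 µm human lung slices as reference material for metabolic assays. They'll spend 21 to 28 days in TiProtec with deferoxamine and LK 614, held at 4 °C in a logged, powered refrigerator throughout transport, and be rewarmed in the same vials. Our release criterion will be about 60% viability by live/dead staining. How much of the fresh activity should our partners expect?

Most people would worry about warming in transit, but your refrigeration covers that.

I'm more concerned that you would certify one property and promise another. Material can look complete and still be unable to do its job, so such certificates run optimistic. People making zinc-finger proteins meet this when a preparation glows and blots correctly, yet yields no DNA-binding motif.

Your certificate describes membranes, and your partners need metabolism. They might anticipate 60% of fresh activity, but with that recipe they should expect roughly a third at day 21 and a tenth at day 28, even from slices that pass. Those estimates rest on limited evidence from tumor-adjacent tissue.

Leave out both iron chelators. Although they make little metabolic difference through day 14, omitting them should keep around 50–60% of activity across your window. Nobody has established why. Before shipping, try both formulations on matched punches for the full duration, rewarm for three hours at 37 °C, and run a two-hour Alamar Blue assay. Base release on the percentage of each donor's baseline activity retained.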